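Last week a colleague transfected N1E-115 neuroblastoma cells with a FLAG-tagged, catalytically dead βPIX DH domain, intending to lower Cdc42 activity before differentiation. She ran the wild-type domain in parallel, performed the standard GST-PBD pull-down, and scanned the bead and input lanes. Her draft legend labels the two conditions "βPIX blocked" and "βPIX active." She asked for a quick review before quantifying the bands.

The label "blocked" could be backwards. Myosin II holds Dbl-family GEFs inactive by their DH domains, and her dead fragment may crowd them off, elevating Cdc42-GTP. Her two conditions cannot reveal an increase common to both. She should repeat with FLAG vector and report each bead/input ratio as a multiple of that control. Since not every laboratory sees this effect, she should also test the competition directly: capture endogenous βPIX by a region outside DH and ask whether less myosin IIB accompanies each unit.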